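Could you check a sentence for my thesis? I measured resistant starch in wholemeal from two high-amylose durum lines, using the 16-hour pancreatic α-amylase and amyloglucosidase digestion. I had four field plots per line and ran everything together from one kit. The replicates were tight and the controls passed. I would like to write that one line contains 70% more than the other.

Repeat the comparison with a second α-amylase lot, keeping the flours and other reagents identical. The lot alone can double a wheat wholemeal result while leaving kit controls and purified starch essentially unchanged. Because some flours move more than others, running yours together does not secure that 70%, which could largely disappear.

Calculate the ratio between your lines separately for each lot. If the ratios disagree, publish both with their lot numbers and claim only what holds under each. How commonly lots differ is unknown, so check with your own flours.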